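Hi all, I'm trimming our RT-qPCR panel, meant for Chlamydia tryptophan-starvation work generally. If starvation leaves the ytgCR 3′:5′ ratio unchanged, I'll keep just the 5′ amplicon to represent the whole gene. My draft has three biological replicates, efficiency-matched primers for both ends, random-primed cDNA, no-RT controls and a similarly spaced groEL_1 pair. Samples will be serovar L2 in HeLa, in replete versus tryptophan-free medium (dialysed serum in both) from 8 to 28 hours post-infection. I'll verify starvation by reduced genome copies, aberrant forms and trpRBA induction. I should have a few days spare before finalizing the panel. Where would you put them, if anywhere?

An unchanged ratio would be used to justify dropping the 3′ amplicon for all tryptophan-starvation work, although it would come from just one way of starving the cells. How could that result be correct and the decision still be wrong?

The measurement itself looks well protected. Matched efficiencies and random priming limit bias between the ends, no-RT controls cover genomic DNA, and the groEL_1 pair should reveal general degradation. Dialysed serum removes the obvious outside source of tryptophan.

The depth of starvation is less certain. Withdrawing tryptophan at eight hours leaves the host's internal pool, which protein turnover continues to feed. Interferon-γ, which a general panel is very likely to meet, induces IDO1 and actively destroys that tryptophan. The two treatments need not restrict bacterial translation equally.

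Would that matter for this gene? The ytgCR sequence contains three consecutive tryptophan codons upstream of the repressor domain. Ribosomes stalling there can expose the following RNA to premature termination or decay, lowering the 3′ signal while the 5′ signal persists. That effect should depend on how scarce charged tryptophan tRNA becomes. Fewer genomes, aberrant forms and trpRBA induction establish that the bacteria are short of tryptophan, but all could appear without enough stalling to shift the ratio. Medium depletion may prove sufficient, but a flat result would leave this open, and a lone 5′ amplicon could never reveal the mistake later.

I would put the spare days into an interferon-γ arm, run alongside the draft with three replicates and the same primers and starvation checks. Pretreat the HeLa cells for about a day so that depletion is established early, and use interferon-treated cultures rescued with excess tryptophan as the comparator. If either starvation method shifts the ytgCR ratio relative to groEL_1, keep both amplicons. If both leave it flat, with intervals tight enough to exclude a change you would care about, keep only the 5′ one.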